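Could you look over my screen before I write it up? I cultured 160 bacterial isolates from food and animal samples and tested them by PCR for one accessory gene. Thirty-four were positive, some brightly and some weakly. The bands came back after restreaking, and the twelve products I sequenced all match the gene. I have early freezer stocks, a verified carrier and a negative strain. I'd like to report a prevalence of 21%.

Reporting 21% now could overstate carriage severalfold. PCR picks up template a thousand to millions of times scarcer than in a carrier, and such traces give correct sequences and can survive five rounds of colony purification. What decides carriage is the amount per genome.

1. Extract DNA from early purified cultures of all 34.
2. Run replicate qPCRs for your gene and single-copy tuf on equal DNA inputs, alongside both control strains and an extraction blank. Inspect the melting curves.
3. For each assay, plot Cq against log10 template and take E = 10^(−1/slope).
4. Compute R = E_target^ΔCq_target / E_tuf^ΔCq_tuf, where ΔCq is the carrier's Cq minus the isolate's.
5. Plot log R. Values of R near 1 support carriage, though plasmids can shift this. Report those around 0.001 or below as traces, and test several colonies from anything in between.
6. Confirm that carriers hold their level over about five passages.

These boundaries have limited support, so genome-sequence representative and ambiguous isolates, searching the raw reads too. Then recalculate prevalence from the supported carriers alone.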